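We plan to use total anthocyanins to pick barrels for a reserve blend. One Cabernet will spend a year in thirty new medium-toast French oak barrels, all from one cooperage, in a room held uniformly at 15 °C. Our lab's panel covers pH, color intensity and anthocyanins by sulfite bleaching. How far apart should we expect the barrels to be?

Best answer: People usually think first of warm and cool corners, but your uniform room takes care of those. I would look at how the ranking number is made, because it is the gap between two larger numbers. A narrow gap can double while the numbers on either side barely move.

Your lab starts with total pigment color in acid and takes away a scaled reading of the color that survives sulfite. Once roughly half the pigment is polymerized, little is left. The ranking may therefore suggest dramatic differences between wines that look almost identical, and you could exclude perfectly good barrels from the reserve.

Expect a coefficient of variation below 2% for pH and near 3% for color intensity, but be ready for 30–50% in these anthocyanin values, even with one cooperage. The subtraction probably contributes, and uneven oxygen entry may too. Even estimating the mean for such barrels to ±15% can take dozens.

Before selecting on anthocyanins, or giving up on them, split samples from several barrels between your usual assay and HPLC or the pH-differential method. Those can show just 3–10% in other wines. The discrepancy is unexplained, so see whether your own spread shrinks and whether the same barrels come out on top.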